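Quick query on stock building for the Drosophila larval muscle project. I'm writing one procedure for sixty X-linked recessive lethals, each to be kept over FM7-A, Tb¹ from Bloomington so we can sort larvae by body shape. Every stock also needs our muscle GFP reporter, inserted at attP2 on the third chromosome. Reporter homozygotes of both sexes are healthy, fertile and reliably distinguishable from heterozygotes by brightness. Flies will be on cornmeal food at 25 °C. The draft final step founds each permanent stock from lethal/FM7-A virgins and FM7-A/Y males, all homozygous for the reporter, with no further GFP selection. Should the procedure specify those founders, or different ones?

Dropping GFP selection is safe only if no unmarked third chromosome enters the stock. Since homozygotes can be identified reliably in both sexes, the proposed founders fix the reporter, and their health and fertility leave no reason for a third-chromosome balancer. Mutant larvae and their siblings will also carry equal reporter doses. Any effect of the insertion would be shared across all sixty stocks, but nothing stated suggests one that justifies a segregating reporter.

The X chromosome is not fixed in the same way. The founding cross gives lethal/FM7-A and FM7-A/FM7-A daughters, balancer sons and lethal-bearing sons. Only the last are non-Tubby, so the larval sorting works for mutants that survive to a scorable stage. Balancer males are also the natural fathers, since lethal-bearing males cannot breed without a rescuing duplication.

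What separates a newly founded stock from the same stock a year later is the contribution of those homozygous balancer daughters. This Tubby balancer derives from FM7a, which lacks the female-sterile singed allele of FM7c, so they should be assumed fertile. A carrier passes the lethal to only half her daughters, whereas a balancer homozygote produces only more homozygotes. At equal fitness, the carrier fraction among females would halve each generation. Poor vigour of the homozygotes may slow or halt that decline, but cannot be relied on across sixty lines. A stock that had lost its lethal would still look healthy, Tubby and green.

Different reporter genotypes would not help, and the homozygous balancer females arise anew each generation. Carriers are recognisable, however, by their kidney-shaped heterozygous Bar eyes, against the narrow eyes of homozygotes.

Keep the drafted founders, with no further GFP selection; I am confident they are right. Add one maintenance instruction: at each generation, set up the new vial with kidney-eyed lethal/FM7-A females and FM7-A males, discarding narrow-eyed females. Loss of the lethal through fertile balancer homozygotes is a real risk under blind transfer, although its speed in any given line is uncertain.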